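Seeing a mould make a compound after losing its regulator LaeA, you might decide that LaeA has no role in making it. But some compounds that the mutant produces on rich agar require LaeA on leaner agar. Rich food may switch on another route.

Intact muscle in steroid-treated zebrafish larvae is similarly deceptive. Fibres come loose once the animals are warmed to encourage swimming, probably because exertion exposes their weakness. In mould and fish alike, easy living conceals a deficit.

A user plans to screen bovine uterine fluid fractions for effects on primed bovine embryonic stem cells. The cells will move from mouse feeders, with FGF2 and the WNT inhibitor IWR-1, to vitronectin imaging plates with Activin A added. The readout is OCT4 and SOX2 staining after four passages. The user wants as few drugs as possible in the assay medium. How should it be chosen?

Vitronectin may be the easy condition here. IWR-1 is required on feeders, probably because they release WNT, but without them the markers can last at least four passages in its absence. Simple withdrawal could thus suggest that the drug makes no difference to the screen, when it could decide whether a WNT-activating fraction scores at all.

Experience differs among labs, so we advise a pilot in two adapted lines. Keep FGF2 and Activin A at 20 ng/mL each, and compare no drug, 2.5 µM IWR-1, 3 µM of the WNT agonist CHIR99021, and both drugs for four to five passages. Use withdrawal on feeders as a positive control. If only the agonist-alone arm loses markers on vitronectin, screen without IWR-1 and add it back to test hits for WNT involvement. If drug-free cells also lose them, keep it.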